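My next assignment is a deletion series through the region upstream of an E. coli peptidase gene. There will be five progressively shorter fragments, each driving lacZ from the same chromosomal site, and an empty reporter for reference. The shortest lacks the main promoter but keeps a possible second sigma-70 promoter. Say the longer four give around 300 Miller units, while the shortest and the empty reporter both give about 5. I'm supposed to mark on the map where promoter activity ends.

Each number in this series will consist of promoter activity added to whatever background that particular construct has. At 300 units the background hardly matters. At 5 it decides the answer, because a fragment's background can be under half the empty reporter's reading. My shortest piece could thus be producing a few real units and still look blank.

Trimming further would change the length and a junction, so I want a reference that keeps both. I'll remake the shortest piece with thymine in place of the conserved adenine at −11 of its candidate −10 element. Then I'll assay that mutant, the unaltered piece and the empty reporter together in one host, starting at least three independent cultures of each.

If the mutant repeatedly reads lower, I'll draw a weak second promoter and give its activity as the difference between the unaltered and mutant means. If it doesn't, I'll note that this element showed no detectable activity and map the start sites. For now, the last interval gets labelled unresolved, and I'll order the mutagenic primers.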